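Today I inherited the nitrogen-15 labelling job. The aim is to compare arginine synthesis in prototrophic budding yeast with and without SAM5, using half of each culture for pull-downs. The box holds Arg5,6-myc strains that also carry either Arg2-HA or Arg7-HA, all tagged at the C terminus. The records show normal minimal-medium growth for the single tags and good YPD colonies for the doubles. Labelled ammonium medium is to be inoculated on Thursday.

What I lack is evidence that any double grows unfed. Tagged Arg2 with tagged Arg5,6 can require arginine even when each alone is fine. I'm tempted to argue that myc leaves with the reductase, sparing the kinase that binds Arg2, but the pair can fail regardless. Losing SAM5 can also relieve that failure and make the Arg7 pair fail, so my genotype comparison could merely report tag tolerance. The evidence comes from one background, so I'll test ours.

I need untagged, single and double strains in both genotypes. I'll wash them and spot tenfold dilutions from OD 0.5 onto YPD, minimal, and minimal with 1 mM arginine. A failure confined to a double and rescued by arginine implicates the combination, which I'll confirm in independent isolates. In unlabelled minimal liquid, I'll calculate log2(final OD / starting OD) and redilute, since stores might cover two doublings.

Thursday can wait. Failing pairs get replaced with singles or retagged and retested. Adding arginine would suppress the very synthesis I'm measuring.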